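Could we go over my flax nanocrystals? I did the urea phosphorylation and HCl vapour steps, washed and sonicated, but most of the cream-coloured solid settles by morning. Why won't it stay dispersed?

Most likely the surface charge is too low, since residual lignin and wax in flax hinder phosphorylation. Leftover acid or salt and incomplete hydrolysis are also possible. Check the easiest first:

- Adjust a portion to pH 9 with NaOH, wash or dialyse to below 50 µS/cm, and sonicate cold at 0.5% for 10 minutes. If it holds overnight, treat the rest likewise.
- If it settles, titrate it. Below roughly 0.3 mmol/g, repeat the phosphorylation on scoured, bleached flax, drying fully before curing at 150 °C.
- If the charge is adequate but microscopy shows fibre fragments, repeat the hydrolysis, first washing out any urea, which consumes HCl.

Keep the cloudy supernatant, as it may already contain usable nanocrystals.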